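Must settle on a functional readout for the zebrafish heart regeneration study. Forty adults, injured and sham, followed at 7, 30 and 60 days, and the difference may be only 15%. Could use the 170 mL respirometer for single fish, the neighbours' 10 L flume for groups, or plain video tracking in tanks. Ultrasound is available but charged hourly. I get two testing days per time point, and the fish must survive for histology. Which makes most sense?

Borrow the 10 L flume and measure critical swimming speed, recording each fish's fatigue time. A cardiac deficit shows best at maximum effort, which tank tracking misses, and forty single runs at an hour or more each will not fit into two days.

Swim five groups of eight, mixing injured and sham, with the scorer blinded. Give the fish elastomer marks well beforehand so you can follow individuals. Fast them for 24 hours, settle them for 20 minutes at 5 to 10 cm/s and 28 °C, then add 5 cm/s every five minutes. Remove each fish after five seconds on the grid, and they should recover well. Pilot with spare fish to check that the flume outruns them and that you can retrieve them mid-run.

With twenty per treatment, you have roughly 85% power for a 15% difference if the standard deviation is also 15%. Balance sex and length, and include fish and run as random effects. Taking fish for early histology will reduce that power.

Expect the clearest gap at day 7, narrowing as hearts regenerate. Swimming can recover before the heart does, so spend any ultrasound budget on a subset at days 7 and 30, and make it your fallback if swimming proves too variable. The respirometer is only worth the time if you need oxygen uptake.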